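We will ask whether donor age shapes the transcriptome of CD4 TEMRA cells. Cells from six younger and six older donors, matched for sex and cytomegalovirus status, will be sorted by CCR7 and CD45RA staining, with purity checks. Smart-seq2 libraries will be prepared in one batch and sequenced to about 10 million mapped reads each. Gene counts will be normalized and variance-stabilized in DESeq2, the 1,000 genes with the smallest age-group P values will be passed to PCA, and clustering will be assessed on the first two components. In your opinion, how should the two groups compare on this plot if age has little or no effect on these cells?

Following the signal from donor to plot, sorting, library preparation and normalization give age no obvious false route in. Each gene does, however, carry donor variation and technical noise, and in some genes these will line up with age by chance. Your P value filter keeps exactly those genes and leaves behind the ones that would show the groups mixing.

That effect is large. If roughly 12,000 genes are tested, the best 1,000 under the null have P below about 0.08. With twelve donors, the age label will explain roughly 30–40% of their variance, against about 9% for unselected genes. Because they all share that one contrast, PCA will gather it into a leading component.

The arbitrary cutoff of 1,000 matters much less. Using 500 or 2,000 would change the width of the gap without removing it.

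You should therefore expect younger and older donors to separate clearly, probably along PC1, even if age does nothing. The plot cannot serve as evidence of an age effect. Run PCA on all expressed genes or the most variable ones, chosen without age labels, where the groups should intermingle under the null, and test age using FDR-adjusted results. Repeating your whole selection and PCA with shuffled labels will show how much separation the procedure creates.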